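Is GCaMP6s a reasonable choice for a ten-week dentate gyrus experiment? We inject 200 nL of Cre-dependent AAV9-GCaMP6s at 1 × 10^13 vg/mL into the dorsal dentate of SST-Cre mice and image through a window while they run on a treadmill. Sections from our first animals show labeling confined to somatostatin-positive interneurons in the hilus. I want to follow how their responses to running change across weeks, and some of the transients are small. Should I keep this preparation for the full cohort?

A calcium indicator binds calcium, so it can alter the cells it reports on. In dentate granule cells, strong viral expression of GCaMP6s or jGCaMP8s can cause generalized seizures, typically six to eight weeks after injection. If you were labeling those cells, I would put that risk ahead of sensitivity and recommend GCaMP6f at a low dose.

However, the problem depends on expression in granule cells, and your sections show only interneurons. Keep GCaMP6s, since its sensitivity will help with your small transients, and run the cohort with your usual checks on expression and cell health.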